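In retinal organoids lacking the tumor suppressor RB1, a dividing cell stained for PROX1 looks like a multiplying horizontal neuron. It may really be a cone precursor, which expresses that marker in this abnormal state. Neurons can thus appear to expand while their share declines.

In irradiated brain, dividing cells bearing NG2 are readily scored as precursors of myelin-making cells, although some are resident immune cells. Both errors arise because a marker is shared with cells that its original validation overlooked.

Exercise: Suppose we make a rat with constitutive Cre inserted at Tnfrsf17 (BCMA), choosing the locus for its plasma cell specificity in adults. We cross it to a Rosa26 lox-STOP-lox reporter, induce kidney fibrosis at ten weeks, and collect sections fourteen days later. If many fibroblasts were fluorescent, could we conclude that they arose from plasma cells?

Solution: The inference requires the gene to be exclusive throughout life, although only adults were considered. Any overlooked expressing population will have its behavior assigned to the known one. Embryonic cells could correspond to the cone precursors and immune cells above, giving plasma cells credit for descendants they never had. Co-staining cannot settle this case, since it shows present identity and leaves ancestry open.

We could not draw that conclusion. Mouse Tnfrsf17 is transcribed briefly at the 4- to 8-cell stages, the probable cause of body-wide labeling by mouse BCMA-Cre, despite a clean direct reporter in adults. In rats this remains a suspicion. Inspect rat transcriptomes at separate stages from oocyte through early post-implantation, then compare blood and kidney from uninjured carriers and Cre-negative reporter littermates. Broad labeling only in carriers would suggest embryonic activity. In that event, trace with adult-induced CreERT2 and uninduced controls.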